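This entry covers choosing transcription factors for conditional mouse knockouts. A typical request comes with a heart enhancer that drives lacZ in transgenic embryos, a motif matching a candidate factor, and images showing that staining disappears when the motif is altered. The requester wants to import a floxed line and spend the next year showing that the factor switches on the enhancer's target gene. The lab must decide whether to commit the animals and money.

The breeding plan assumes that lost staining means lost activation. However, a mutated region may disable an enhancer that would work with the region removed. Check this before importing mice.

1. Build two different substitutions spanning the motif without changing spacing. This guards against accidental new sites, although both may cause the same local disruption.

2. Delete the site with its neighborhood. This is the most important comparison. Near an end, use two nested truncations, because deeper cuts can remove other inputs. Central sites need internal deletions, which also alter spacing. A motif-only deletion may merely repeat the disruption.

3. Run the wild type alongside, because truncations can behave differently between systems. Record expressing embryos over all transgenic embryos, with strength and pattern per tissue, so that partial activity is noticed.

4. Read the constructs together. If both types reduce staining, activating input is supported and the candidate is worth pursuing, though neighbors were also deleted. If only deletion does, examine the other removed sequence. If neither does, look for redundant sites and retest in an active fragment without them. If only substitution does, postpone breeding and continue below.

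5. Invert about 50–80 bp around the site, with and without the substitution, and repeat at other breakpoints to control for junctions. A rescued mutant and a working unmutated inversion support disruption, weakening the case for the knockout. Evidence for this test is limited, and its structural explanation is unproven.

6. Before dropping the candidate, especially when inversion gives no rescue, mutate neighboring sites alone and with the original substitution. Increased or restored staining suggests a repressor. Deleting it together with a real activator could have concealed both.

7. Edit the endogenous enhancer before claiming anything about the target gene. Sequence that is dispensable beside a reporter promoter can be needed for most of a distant gene's expression.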